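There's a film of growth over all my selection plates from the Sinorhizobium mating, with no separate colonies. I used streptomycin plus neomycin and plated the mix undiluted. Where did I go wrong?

Most likely you just plated too many cells. An undiluted mating mix leaves a film from sheer cell mass and residual growth, and neomycin selects poorly at that density. Resuspend the mating in 1 ml of saline and plate 100 µl of tenfold dilutions down to 1 in 10,000. For S. meliloti 1021, use LB or TY with 500 µg/ml streptomycin and 200 µg/ml neomycin, and allow three to five days at 30 °C. Expect replicating plasmids at the higher dilutions and integrants at the lowest.

The next suspect is too little neomycin, since E. coli doses of 25 to 50 µg/ml often let the recipient through. Also check your donor: S17-1, HB101, DH10B and TOP10 all carry streptomycin resistance, so with your plasmid they can survive both drugs.

To tell these apart, plate each parent alone, neat and diluted, on the same selection. A film only when neat means crowding. Growth of diluted recipient means you need fresh or stronger neomycin. Overnight growth of the donor means failed counterselection, so use minimal medium with sucrose as the sole carbon source, or a DAP auxotroph such as MFDpir.

You may not need to repeat the mating. Scrape some film into saline and plate dilutions on fresh selection, then restreak colonies twice and confirm them by PCR.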